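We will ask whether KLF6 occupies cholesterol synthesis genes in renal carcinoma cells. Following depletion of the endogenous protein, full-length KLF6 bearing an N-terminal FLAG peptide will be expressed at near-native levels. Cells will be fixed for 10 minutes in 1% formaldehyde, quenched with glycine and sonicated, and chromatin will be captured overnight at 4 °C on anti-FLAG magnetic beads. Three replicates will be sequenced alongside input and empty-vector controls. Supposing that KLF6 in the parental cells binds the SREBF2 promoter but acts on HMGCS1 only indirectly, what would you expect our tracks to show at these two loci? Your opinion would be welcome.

ChIP-seq records where a protein sits on chromatin. Formaldehyde fixes it to nearby DNA, sonication breaks that DNA into pieces of a few hundred base pairs, and the antibody enriches the pieces carrying the protein. A gene regulated through an intermediate gives no enrichment, however strongly its expression responds.

Since the mapped protein is tagged, one might ask whether it still behaves like native KLF6. To change these tracks, the tag would have to disrupt its recruitment to DNA. FLAG is only eight residues long, and here it lies at the opposite end of the protein from the three C-terminal zinc fingers that recognize GC-rich sites. It is nearer the activation domain, but that region is largely flexible and likely to tolerate a short extension, and even somewhat weaker activation would not be expected to abolish binding. Near-native expression limits spurious occupancy, and depletion removes competition from the untagged protein. I would expect the construct to report the parental pattern faithfully.

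At SREBF2, you should see a distinct promoter peak, reproducible across the three replicates and well above both input and empty vector. At HMGCS1, the track should resemble the controls, with no KLF6-specific peak. Any modest signal from open promoter chromatin should appear in the empty-vector sample too. That pattern would fit KLF6 acting directly on SREBF2, whose product, SREBP2, then activates HMGCS1. The design is well suited to the question.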